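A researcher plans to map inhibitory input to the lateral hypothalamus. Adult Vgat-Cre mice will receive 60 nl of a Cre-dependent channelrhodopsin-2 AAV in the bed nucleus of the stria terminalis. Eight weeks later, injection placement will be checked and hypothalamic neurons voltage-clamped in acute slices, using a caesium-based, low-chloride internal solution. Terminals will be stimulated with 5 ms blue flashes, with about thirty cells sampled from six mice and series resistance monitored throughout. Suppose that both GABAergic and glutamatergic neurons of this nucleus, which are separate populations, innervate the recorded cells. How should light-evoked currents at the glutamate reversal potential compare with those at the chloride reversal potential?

I start with which axons the light can excite. Both populations innervate the recorded cells, but channelrhodopsin expression depends on Cre, which here is confined to Vgat neurons. Since the glutamatergic neurons are a separate population, their terminals should carry no opsin and stay silent during the flash.

Next I consider driving force. Near 0 mV, the glutamate reversal potential, the low-chloride internal leaves a large driving force for chloride entry through GABA-A receptors, giving an outward current. At the chloride reversal potential, roughly −60 to −70 mV depending on the solutions, that current disappears. Any glutamate current would be inward and easy to see there, but nothing should be driving one.

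Could Cre-independent expression recruit the glutamatergic axons anyway? It would have to put enough channelrhodopsin into distant terminals to trigger release. Leak from Cre-dependent vectors is usually far too weak for that, and a 60 nl injection keeps the dose modest, so I wouldn't expect it to matter even after eight weeks.

I also wonder about imperfect clamp of the dendrites, or an uncorrected junction potential. An error of 5 mV would leave a residual GABA current of roughly a tenth of that at 0 mV or less. That would not alter the comparison, and such a residual would reverse with a small voltage shift and vanish in gabazine. Caesium also improves the clamp and largely blocks GABA-B potassium currents.

I expect clear, short-latency outward inhibitory currents at the glutamate reversal potential in connected cells, and little or no evoked current at the chloride reversal potential. The design suits its purpose of mapping inhibitory input. The absence of excitatory currents would reflect the Vgat targeting and would say nothing against the existence of the glutamatergic projection.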